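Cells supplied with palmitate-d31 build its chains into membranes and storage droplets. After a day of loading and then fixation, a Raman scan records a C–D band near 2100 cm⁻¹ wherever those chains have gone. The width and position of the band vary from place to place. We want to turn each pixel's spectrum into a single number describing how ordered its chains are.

Begin with conformation. Straight, mostly trans chains give a narrow band, and gauche bends broaden it and move it upward. If conformation dominates, samples with similar order have similar bands. A reference series must therefore mix evenly and span the cell's conformations, even if its lipid class differs.

Palmitate-loaded droplets can be very ordered. Blends of palmitic acid-d31 and oleic acid fail to reproduce them: liquid blends are disordered, and those richer in palmitic acid apparently mix incompletely. DPPC-d62 is ordered at room temperature and closely resembles these droplets. Unlabeled DOPC progressively disorders it without adding C–D signal, covering nearly all remaining cellular shapes.

Hence, measure dried mixtures at x = DOPC/DPPC-d62 from 0 to 8, and interpolate their baseline-corrected, normalized bands to obtain y(x). A pixel adds unknown brightness, measured background b, and drift along wavenumber ν:

S = αy(x) + βb + γν + δ.

Minimizing squared error with α, β ≥ 0 yields the index x. Droplets peaking below y(0) lie outside the scale. Beyond fixed HeLa cells, confirm the match with overlays and residuals.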